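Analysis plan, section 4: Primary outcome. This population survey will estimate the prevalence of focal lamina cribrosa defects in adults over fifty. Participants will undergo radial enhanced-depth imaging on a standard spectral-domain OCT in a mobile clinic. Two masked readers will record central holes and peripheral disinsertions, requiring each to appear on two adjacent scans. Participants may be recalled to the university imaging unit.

Conventional OCT, including enhanced-depth spectral-domain imaging, registers only light polarized like its reference beam. Birefringent sclera can thus darken an intact laminar border on adjacent scans and en face, satisfying our reading criteria and inflating prevalence.

Participants with peripheral gaps will therefore be recalled for dense volumes on a polarization-diversity instrument with balanced reference powers. From the two complex channel signals, we will reconstruct a conventional equivalent, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|². Readers must relocate the gap in the former before viewing the matching slice in the latter. Filling will be classed as artifact, and persistence without shadowing as a supported defect. Paired en face images will be used to check each decision.

Gaps that are not rescanned or cannot be relocated will be reported, with the device model, as suspected defects for which birefringence artifact was not excluded. Central holes, which this artifact is not known to mimic, will be tabulated separately. Because the artifact's frequency is poorly established and may depend on the instrument, no fixed correction will be applied. We will instead recalculate prevalence with varying shares of unresolved gaps counted as intact.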